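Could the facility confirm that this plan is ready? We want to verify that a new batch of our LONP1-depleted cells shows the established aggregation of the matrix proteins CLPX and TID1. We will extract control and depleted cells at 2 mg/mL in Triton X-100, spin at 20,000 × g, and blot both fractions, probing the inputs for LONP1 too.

The obvious concern is a failed knockdown, which your input blot will reveal.

We also considered that you are reading everything removed from solution as one thing, which overcounts if there is a substantial second way out. Carbon disappearing from a sludge test, for instance, can pass for biodegradation when some has probably just adsorbed. In cells like yours, the membrane protein COX2 can look aggregated after mild extraction although sonication releases most of it.

For that to mislead you, much of your targets' pellet signal would have to be easily dispersed. CLPX and TID1, however, are matrix proteins that remain insoluble after LONP1 depletion with or without sonication. Please go ahead as planned, loading equivalent volumes and comparing pellet/(pellet + supernatant) between control and depleted cells.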